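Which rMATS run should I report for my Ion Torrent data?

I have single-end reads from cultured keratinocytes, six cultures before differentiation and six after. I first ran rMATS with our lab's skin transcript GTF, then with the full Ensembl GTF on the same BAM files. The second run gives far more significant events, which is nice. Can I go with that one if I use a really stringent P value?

Best answer: Only after verifying both paths of each event. Whatever the sequencer, rMATS makes templates from your GTF, so unexpressed isoforms can add many hits, some real and some with structures your cells lack. Stringency won't eliminate the latter, because P measures changing counts without establishing existence. Pool all twelve cultures, then match each whole path to keratinocyte long reads, or require split reads over every defining junction. For cassettes, check the skip and both inclusion junctions individually. Keep supported newcomers. This isn't a validated filter, so RT-PCR your favourites.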